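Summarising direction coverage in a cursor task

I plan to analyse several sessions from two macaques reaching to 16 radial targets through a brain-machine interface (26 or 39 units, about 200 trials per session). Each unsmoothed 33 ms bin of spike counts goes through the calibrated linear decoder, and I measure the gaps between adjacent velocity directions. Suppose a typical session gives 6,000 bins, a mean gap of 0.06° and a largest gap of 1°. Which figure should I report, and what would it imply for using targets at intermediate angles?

Report the largest gap, 1°, along with the number of bins. It shows that the decoded commands cover essentially the whole circle, so there is no hole in coverage to argue against intermediate targets.

The mean gap is uninformative. Gaps must sum to 360°, so 6,000 bins give 0.06° however clustered the directions are. The largest gap does depend on clustering, and yours is tiny beside the 22.5° target spacing. Uniformly random directions would give roughly 0.6°.

You might wonder whether slow commands, whose directions are erratic, are filling the gaps. For that to matter, faster commands would have to cluster tightly on the 16 targets. With only a few spikes at most per unit in 33 ms, even fast commands should scatter by tens of degrees, so neighbouring targets overlap broadly. Discarding the slower half would probably widen the largest gap to only a couple of degrees.

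Intermediate targets are therefore reasonable to use. The figure describes the directions produced, and aiming accuracy will come from the reaches to those targets.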